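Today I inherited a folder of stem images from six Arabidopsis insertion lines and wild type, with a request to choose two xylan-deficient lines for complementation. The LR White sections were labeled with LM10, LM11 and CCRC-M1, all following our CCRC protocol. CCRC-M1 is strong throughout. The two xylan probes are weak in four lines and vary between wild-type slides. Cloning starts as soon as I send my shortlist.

Months of work will rest on those weak signals, so I need to know what they mean. Our CCRC protocol uses 500 mM NaCl, in which LM antibodies can bind unreliably. Ranking these images could select lines whose slides simply lost more antibody. Strong CCRC-M1 does not clear the buffer for other probes, and I should test salt before suspecting the anti-rat secondary.

1. I will make 10 mM potassium phosphate, pH 7.2, in two versions, with NaCl at 5.84 g/L (100 mM) and 29.2 g/L (500 mM).
2. I will cut replicate adjacent sections from the weak lines and known positive wild-type stem, and divide them between the buffers. Both sets need no-primary controls, since less salt may mean more background.
3. Each set will get its own buffer for every wash and for diluting the secondary. This is the essential change. To be safe, I will also block and apply primaries in it.
4. I will hold antibody lots, dilutions, incubation times and exposure constant.
5. If specific signal returns at 100 mM, I will set aside the old LM images and relabel all seven genotypes at that concentration. CCRC-M1 stays at 500 mM on separate slides.
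6. If wild type is weak in both buffers, I will check the secondary and primaries before ranking anything.
7. Only lines that stay faint beside a bright wild type at 100 mM will make the shortlist, and I will record the buffer for each antibody.

Even those lines will only have been shown to have few accessible epitopes. Masking or altered substitution could do that with a normal amount of xylan, so I will suggest sugar analysis before we call them deficient.

The 100 mM figure is a working value from a single laboratory, and either probe may tolerate high salt. My paired sections will show whether it matters here.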